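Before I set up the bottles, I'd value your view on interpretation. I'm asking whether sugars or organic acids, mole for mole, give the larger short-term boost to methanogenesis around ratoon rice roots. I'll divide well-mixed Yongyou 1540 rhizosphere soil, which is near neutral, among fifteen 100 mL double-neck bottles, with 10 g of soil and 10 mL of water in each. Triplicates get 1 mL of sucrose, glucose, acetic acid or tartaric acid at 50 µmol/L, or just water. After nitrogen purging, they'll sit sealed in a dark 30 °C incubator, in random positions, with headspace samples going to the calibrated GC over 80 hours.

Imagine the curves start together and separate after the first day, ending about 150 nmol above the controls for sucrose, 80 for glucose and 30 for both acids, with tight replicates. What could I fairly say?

The GC responds to headspace methane from any source, so the excess over the water controls could come from the added substrate or from stimulated breakdown of soil carbon. A mass balance shows whether the latter is needed. Each bottle receives 50 nmol of substrate. Complete conversion would give 300 nmol of methane from sucrose, 150 from glucose, 50 from acetic acid and about 63 from tartaric acid. The observed excesses are roughly 50%, 53%, 60% and 48% of those ceilings, so the additions alone can account for them.

Acidification could in principle suppress methane in the acid bottles, but 50 nmol is negligible against the buffering of 10 g of near-neutral soil. Background methane could hide such small increments, although tight replicates, including the controls, would show that it had not. The shared first day is consistent with a lag while competing electron acceptors are consumed and fermentation begins.

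If sugars had no special stimulatory effect, and every substrate were simply converted with similar efficiency, methane would track the electrons available per molecule: 48, 24, 8 and 10, respectively. That is almost exactly the pattern described.

It would be fair to say that, mole for mole, the sugars gave the larger methane boost over 80 hours in this slurry, about fivefold for sucrose and 2.7-fold for glucose relative to either acid. The ranking is explained by their greater supply of reducing equivalents per mole. Yield per electron was similar, so the data give no evidence of a preference for sugars or of priming.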